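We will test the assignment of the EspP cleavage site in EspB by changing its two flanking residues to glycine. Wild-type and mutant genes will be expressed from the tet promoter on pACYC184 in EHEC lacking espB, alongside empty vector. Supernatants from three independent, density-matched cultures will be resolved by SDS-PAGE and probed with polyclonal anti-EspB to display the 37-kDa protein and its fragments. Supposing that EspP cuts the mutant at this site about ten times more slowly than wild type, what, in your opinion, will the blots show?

Mapping a cleavage site by mutation works most simply with purified substrate, supplied in equal amounts and digested for a fixed time. Here the cells supply EspB continuously, and the blot shows what has accumulated. The first question is therefore whether the substitutions could reduce synthesis, stability or secretion enough to imitate blocked cleavage.

To produce tenfold fainter fragments on its own, such an effect would have to reduce secreted EspB about tenfold. That is unlikely for two internal substitutions expressed from the same promoter and plasmid, provided they spare the N-terminal secretion signal and chaperone binding. It would also be visible, because the antibody detects the intact protein. A shortage of EspB would weaken the 37-kDa band and the fragments together, whereas slower cleavage lowers the ratio of fragments to intact protein within the lane.

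The second question is whether prolonged exposure to EspP could drive both proteins to complete cleavage and hide the difference. As a rough first-order estimate, if half the wild type is cut, about 7% of the mutant will be cut. If 90% is cut, the mutant figure is about 20%, and even at 99% it is under 40%. Masking would require digestion far beyond that needed to consume the wild type, and continuous secretion of fresh EspB works against it.

The blots should therefore show wild-type EspB as a 37-kDa band with its cleavage fragments, and the mutant as an equally strong or stronger 37-kDa band with those fragments much fainter, possibly undetectable at short exposure. The empty-vector lane should lack these bands. Any fragments from independent cuts elsewhere may persist or change size. The fragment-to-intact ratio should fall roughly tenfold, or more if the wild type is extensively digested, supporting the site assignment. A faint residual fragment is expected and would not count against it.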